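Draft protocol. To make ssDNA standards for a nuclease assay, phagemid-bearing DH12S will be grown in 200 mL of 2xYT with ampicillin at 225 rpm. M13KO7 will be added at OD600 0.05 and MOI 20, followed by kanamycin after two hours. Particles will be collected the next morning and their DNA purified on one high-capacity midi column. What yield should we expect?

Comments. This draft gives a heavy dose to a sparse population and leaves growth to supply the rest. A dose can reach only the cells that are there, and their offspring may produce less, though that mechanism is unconfirmed. Expect possibly several-fold less than the 300 µg a good flask can give, and don't take that as a fault in the column.

With DH12S and M13KO7, yield can depend on the number of cells first infected, and surplus helper doesn't compensate. Labs disagree on this, so revise and verify as follows.

1. In small cultures at equal MOI, compare infection at OD600 0.05 and 0.6 by running digested particles on a gel.
2. Unless early infection does as well, grow the full 200 mL to 0.6.
3. Add about 3 × 10¹¹ pfu, rest for 30 minutes, and shake for 90.
4. Add kanamycin to 75 µg/mL and shake overnight. Don't dilute, which can abolish production.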